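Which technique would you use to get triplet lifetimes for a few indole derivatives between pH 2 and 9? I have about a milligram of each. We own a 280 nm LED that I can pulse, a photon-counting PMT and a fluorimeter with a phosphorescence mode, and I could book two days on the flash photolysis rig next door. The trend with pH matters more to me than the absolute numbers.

I'd use the flash photolysis rig, provided it can excite at 266 or about 280 nm. Indole phosphorescence in water is very weak and so sensitive to impurities that your pH trend could just reflect buffer cleanliness.

A milligram makes roughly 100 mL at 50 µM, plenty for eight pH values in triplicate. Use 5 mM phosphate, acetate or borate at matched ionic strength, and check for buffer quenching by doubling the concentration. Bubble each sample with argon for 20 minutes in a septum cuvette, since variable oxygen will be your largest error.

Start near 1 mJ per pulse, probe at 440 to 450 nm, and average 10 to 20 shots per fresh sample. Expect microseconds to tens of microseconds, possibly much less in acid. Photoionisation also gives radicals around 510 to 580 nm and solvated electrons further red, so confirm that air quenches your signal. If halving the pulse energy lengthens the decay, go lower.

Spend day one on a coarse series and day two wherever the lifetime changes, repeating a pH 7 reference throughout. Set up with tryptophan to spare your compounds.

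If the rig lacks UV, use your LED and gated PMT for phosphorescence near 450 nm, with rigorous deoxygenation. The fluorimeter is only worthwhile if the decays outlast its lamp tail, typically tens of microseconds.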